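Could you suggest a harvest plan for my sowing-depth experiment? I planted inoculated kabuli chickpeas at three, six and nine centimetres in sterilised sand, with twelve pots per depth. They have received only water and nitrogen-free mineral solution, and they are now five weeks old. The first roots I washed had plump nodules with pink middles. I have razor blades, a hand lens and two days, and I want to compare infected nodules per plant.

Halve the nodules while they are fresh and count those with pink or red interiors as infected. That ordinary reading suits your plants.

Colour becomes misleading when chickpeas receive a cytokinin such as benzylaminopurine. They can then form pseudonodules that develop pink centres and peripheral vasculature without any rhizobia, and even pink structures need stained sections to establish infection. Your pots have had only water and minerals, so that cause is absent and you can go ahead with the razor.

Wash each root system over a sieve to catch detached nodules, and keep it cool and damp. Count all the nodules, cut them through the middle, and record pink, white, green and decayed ones separately. White ones may be young or ineffective, while green ones are usually senescent, so state that your main count covers pink nodules.

Harvest equal numbers of pots from every depth each day, and hide the labels from whoever scores them. Compare counts per plant with the pot as your replicate. Any claim about the amount of nitrogen fixed would need its own measurement.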